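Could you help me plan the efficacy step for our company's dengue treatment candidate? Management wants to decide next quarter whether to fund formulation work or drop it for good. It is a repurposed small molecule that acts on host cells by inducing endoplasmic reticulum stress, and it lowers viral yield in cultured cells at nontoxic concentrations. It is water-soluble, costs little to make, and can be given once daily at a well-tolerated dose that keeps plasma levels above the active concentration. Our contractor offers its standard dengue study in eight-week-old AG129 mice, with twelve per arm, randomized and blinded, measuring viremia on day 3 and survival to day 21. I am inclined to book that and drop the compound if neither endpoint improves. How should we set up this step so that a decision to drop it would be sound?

What could make this study negative even if the drug works? Poor exposure seems unlikely, given sustained plasma levels at a tolerated dose, provided those figures apply to mice. Randomization and blinding address bias. Twelve per arm could miss a small benefit, but should reveal a substantial one, and survival would catch a late effect that day 3 viremia misses.

Can these mice respond to the drug as a patient would? Here I hesitate. AG129 mice lack receptors for both type I and type II interferon. That matters little for a polymerase inhibitor, but this compound acts on the host, and endoplasmic reticulum stress can amplify interferon responses. If that is how it lowers yield, both endpoints could fail together for a reason absent in patients.

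Does the culture result rule that out? Not as described. Stress could impair viral replication directly, but I don't know whether interferon signaling was intact in those cells.

Should I switch to normal mice? No, because dengue replicates too poorly in them. I can settle much of this more cheaply in cells.

So what would I do? Before booking, I would compare the compound's effect on viral yield in primary cells, such as macrophages, from AG129 and matched wild-type mice. I would run a dose range with viability measured alongside, judging each genotype against its own vehicle control.

If activity persists in AG129 cells, I would book the standard study and accept a clear negative as grounds to drop the compound. If it appears only in wild-type cells, or in neither, an AG129 failure could not justify dropping it, and I would base the funding decision on primary human cells with intact interferon signaling.

I think activity is somewhat more likely than not to persist, but that is too uncertain to support a permanent decision without a few weeks of cell work.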